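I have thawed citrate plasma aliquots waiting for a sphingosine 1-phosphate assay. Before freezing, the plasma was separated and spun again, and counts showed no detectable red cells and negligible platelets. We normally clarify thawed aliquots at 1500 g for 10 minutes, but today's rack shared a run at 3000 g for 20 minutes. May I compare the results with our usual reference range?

Spinning alters plasma S1P mainly through the cells that store it. With citrate whole blood, moderate spins can remove platelets, whereas long, hard ones may add a little S1P, possibly from packed erythrocytes. Laboratories disagree about that rise, so test it with paired samples if you ever change your first spin.

Your aliquots, however, contained no red cells to compress and almost no platelets to remove. Run the assay with your normal quality controls, and compare the results with your existing range without any adjustment.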